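Forty-eight phage plaques, picked after three rounds of selection on a sugar-coated well, may contain no sugar binder even though the library does. Each round enriches binders only modestly, possibly because they grip weakly and multiply slowly, so a rare one can need six rounds or more.

Likewise, a leaf given genes for the bioplastic PHB can contain no measurable polymer on day four, when a fluorescent reporter would be brightest. With a second delivery and a harvest on day thirteen, the same genes prove productive. In both cases, a stopping point suited to something quick makes something slow look like a failure.

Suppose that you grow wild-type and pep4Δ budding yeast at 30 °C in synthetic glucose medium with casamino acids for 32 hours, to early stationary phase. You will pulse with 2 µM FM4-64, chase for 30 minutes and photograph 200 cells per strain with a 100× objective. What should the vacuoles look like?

The half-hour chase is your three rounds or your day four: it comes from faster material, here log-phase cells. The dye must travel from the surface through endosomes, so any delay leaves it short of the vacuole. Expect outlines and dots, easily misread as failed delivery or fragmented vacuoles.

For unknown reasons, delivery is much slower in early stationary phase, and wild type needs a chase of about 3 hours. In pep4Δ and atg15Δ cells it is often incomplete even then. The leaf gets a second dose, but extra dye has no demonstrated benefit here, and extra time must also be tested.

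1. Pulse for 5 minutes, using the culture's cell-free spent medium for pulse, washes and chase.
2. Pilot 3, 4 and 5 hours in each strain, checking rims against transmitted light.
3. Adopt each strain's shortest reliable chase, and stagger pulses to image at one culture age.
4. If labelling stays incomplete, locate vacuoles by transmitted light and report the fraction affected.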